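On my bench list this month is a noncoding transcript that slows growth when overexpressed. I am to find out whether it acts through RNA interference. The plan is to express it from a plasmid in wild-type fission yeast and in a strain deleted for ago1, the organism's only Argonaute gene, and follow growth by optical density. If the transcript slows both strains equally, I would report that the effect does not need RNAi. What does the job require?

There is just one Argonaute here, and the deletion removes it entirely. That decides how I can read a failed rescue.

The trouble with this kind of experiment comes in cells where removing one Argonaute leaves others behind. In human colon cancer cells, Ago2 loss stops transfected seed-acting siRNAs from killing, yet expressed shRNAs stay toxic. Labs differ on that result, so in those cells I would check an expressed control before excluding RNAi. My deletion strain, however, has no Argonaute to load a guide into, whatever its sequence, potency or abundance. Any growth defect that persists there has to arise some other way.

So the ordinary design will do:

1. Transform the wild-type and deletion strains with either the transcript plasmid or the empty vector, giving four groups.
2. Pick three independent transformants per group and grow them in selective medium, under conditions in which the transcript is expressed.
3. Dilute the log-phase cultures to the same starting density.
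4. Record optical density at regular intervals, and fit a growth rate to the exponential part of each curve.
5. Within each strain, divide the rate with the transcript by the rate with empty vector, so that the deletion's own effect on growth is accounted for.
6. Compare the two ratios, using the independent transformants as replicates.

If the ratio returns to about one in the deletion strain, the growth defect needs Argonaute. A partial return means that part of it does. Equally low ratios mean that the transcript slows growth without RNAi.

I will set up the four transformations as planned, and if both strains are slowed to the same degree, I will report the effect as RNAi-independent.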